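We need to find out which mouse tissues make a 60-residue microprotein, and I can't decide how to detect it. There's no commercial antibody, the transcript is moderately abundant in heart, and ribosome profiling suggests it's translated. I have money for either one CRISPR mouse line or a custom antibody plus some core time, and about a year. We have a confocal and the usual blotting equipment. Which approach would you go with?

I'd make the mouse, with a small epitope tag knocked into the endogenous open reading frame. A 60-residue protein offers few good antigens, so a custom antibody could easily fail, and you'd have no knockout to validate it against. With a tag, you get proven antibodies and wild-type littermates as negative controls.

1. Spend the first month testing tag placement in cultured cells. Check for a predicted signal peptide, transmembrane helix or mitochondrial targeting sequence, then compare N- and C-terminal tags for abundance and localisation. I'd start with a single HA or 3xHA, as GFP would dwarf the protein.
2. Have the core deliver Cas9 ribonucleoprotein and a single-stranded donor into zygotes. Allow roughly three to four months for founders and another three for F1 animals, and sequence the whole insertion in the F1s.
3. While you wait, run RT-qPCR across tissues to prioritise them, and optimise your blots on the transfected cells.
4. Survey tissues by western, starting with heart and 30 to 50 µg per lane. Use 16% Tris-tricine gels, 0.2 µm PVDF and a short transfer, because small proteins easily pass through the membrane. Immunoprecipitate from 1 to 2 mg of lysate before calling a tissue negative.
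5. Use the confocal on lightly fixed cryosections of positive tissues to identify cell types. Choose a rabbit anti-HA to avoid mouse IgG background, and read it in far red because heart is autofluorescent.

The main risk is that the tag changes stability, so treat tissue levels as approximate.

I'd choose the antibody and core time instead if both termini look functionally important, if tagging disrupts localisation, or if you need human samples. In that case, spend the core time on targeted mass spectrometry of the low molecular weight fraction with heavy peptide standards. Before committing either way, search public heart proteomics data for your sequence, since two good unique peptides would make that route much more attractive.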